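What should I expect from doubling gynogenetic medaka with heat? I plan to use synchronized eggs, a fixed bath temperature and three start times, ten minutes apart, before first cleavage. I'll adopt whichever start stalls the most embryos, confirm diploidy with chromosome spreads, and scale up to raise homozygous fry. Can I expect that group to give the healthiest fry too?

Best answer: You're ranking a few widely spaced treatments by whether they work, and hoping that also ranks them by harm. The two rankings can differ, and a brief spell of tolerance can sit unseen between the points sampled.

Your stalls and spreads report doubling alone, so the winner could give sickly fry, and you might blame their homozygosity. For medaka this is only a suspicion.

It comes from zebrafish, where embryos at 28 °C best withstand heat about 18 minutes after fertilization. That window lasts roughly two minutes, between pronuclear fusion and prophase, and lies between two established times that both double the genome. Nobody knows why, so don't borrow the number. Stain a timed series of unheated medaka eggs for DNA and tubulin to locate the end of fusion. Then shock at two-minute intervals around it, include your original starts, and count normal swimming fry at each across several clutches.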